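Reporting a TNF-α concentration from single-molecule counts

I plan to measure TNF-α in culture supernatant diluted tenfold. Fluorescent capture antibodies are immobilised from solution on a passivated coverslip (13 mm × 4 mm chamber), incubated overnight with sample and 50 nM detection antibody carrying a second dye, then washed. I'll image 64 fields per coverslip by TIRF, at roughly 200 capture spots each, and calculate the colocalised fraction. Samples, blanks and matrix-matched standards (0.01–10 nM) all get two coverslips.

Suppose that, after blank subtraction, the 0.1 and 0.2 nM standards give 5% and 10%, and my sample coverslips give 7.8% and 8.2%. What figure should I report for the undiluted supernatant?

Let's begin with what we physically count, which is a detection dye sitting at the same position as a capture dye. TNF-α bridging the antibodies produces that signal, but so could nonspecific sticking, chance overlap or bleed-through. With no TNF-α present, we would see those contributions alone, as we do in the blanks, and they have been subtracted. Something peculiar to the sample could bridge the antibodies or mask TNF-α, as soluble receptor might, but it would have to do so substantially after tenfold dilution and be absent from the matched matrix. Nothing here suggests that.

Next we ask whether we have seen enough of the surface. Our 64 fields cover only a tiny part of the chamber, but precision depends on the number of spots counted. We have about 12,800 capture spots per coverslip, of which roughly 1,000 are colocalised. That gives a counting error of about 3% of the value, or a quarter of a percentage point, before a little extra from the blank. Differences in antibody density largely cancel because we use a fraction. Even if that fraction varied by 30% between fields, averaging 64 well-spread fields would leave only about 4% error. Our readings of 7.8% and 8.2% fit comfortably with this precision, so sparse sampling does not threaten the result.

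Now we can interpolate. The standards give 5% at 0.1 nM and 10% at 0.2 nM, so the response is proportional across the interval containing our sample. Taking the sample readings as blank-subtracted too, their mean of 8.0% corresponds to 0.16 nM in the diluted material.

Multiplying by ten, we report about 1.6 nM TNF-α in the undiluted supernatant, on the same monomer or trimer basis as the standards. The individual coverslips give 1.56 and 1.64 nM, although the full uncertainty will be somewhat wider once calibration and pipetting are included.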